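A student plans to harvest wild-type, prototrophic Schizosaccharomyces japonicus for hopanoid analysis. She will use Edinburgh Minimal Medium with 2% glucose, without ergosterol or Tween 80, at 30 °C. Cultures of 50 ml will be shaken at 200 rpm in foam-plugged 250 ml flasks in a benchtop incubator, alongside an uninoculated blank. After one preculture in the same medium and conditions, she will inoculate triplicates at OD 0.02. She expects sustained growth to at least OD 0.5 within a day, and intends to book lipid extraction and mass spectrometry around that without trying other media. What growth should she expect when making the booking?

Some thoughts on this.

Going from OD 0.02 to 0.5 takes about 4.6 doublings, so the booking needs a doubling time of roughly five hours, or a little over four if there is a lag of several hours. That is a modest demand for a healthy fission yeast at 30 °C. The issue is whether a medium designed for S. pombe supports this particular relative.

The missing ergosterol and Tween 80 come to mind first. Yeasts typically need these supplements when lack of oxygen prevents sterol and unsaturated fatty acid synthesis. A foam-plugged flask filled to one fifth and shaken at 200 rpm should be well aerated at these densities, and S. japonicus is unusually able to grow without added sterol even anaerobically, although results for anaerobic growth in EMM differ between laboratories. Their omission should not limit it.

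A more specific concern is that this species respires very little, if at all, which could make it harder to build everything from glucose and ammonium. Respiration-deficient S. pombe does struggle in minimal medium. However, S. japonicus is naturally adapted to fermentation, 2% glucose is ample for the target density, and EMM supplies vitamins and minerals. The strain is prototrophic, so no marker requirement is left unmet.

Hyphal growth or clumping could make OD a poor measure of biomass, but filamentation is mainly associated with nutritional stress or DNA damage, neither of which is expected in fresh, dilute culture. The matching preculture should also shorten adaptation, and it would expose a gross growth problem before the triplicates were started.

She should expect sustained growth, very probably reaching OD 0.5 within the day, and can make the booking without testing other media. The cultures may pass that density well before 24 hours, so the preculture's growth rate is the best guide to when to inoculate.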